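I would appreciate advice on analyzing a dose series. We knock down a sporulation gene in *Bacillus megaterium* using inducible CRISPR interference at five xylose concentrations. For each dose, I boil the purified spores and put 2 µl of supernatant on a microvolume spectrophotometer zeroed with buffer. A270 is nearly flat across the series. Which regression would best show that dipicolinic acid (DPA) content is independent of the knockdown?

Hold off on the regression until each preparation, at each dose, has an unboiled reading. Other absorbing compounds could rise as DPA falls, flattening your curve. Even spores nearly devoid of DPA can read high unheated. The evidence comes from *Clostridium difficile* and may not transfer, but these measurements will tell you.

1. Grow three independent series and count the spores directly.
2. Make duplicate 1 ml suspensions of roughly 2 × 10^7 spores. Boil one for an hour, leave its partner at 37°C, and centrifuge.
3. Plot both raw absorbances and their difference against dose.
4. Verify by combining 10 µl of each supernatant with 115 µl of Tris-buffered saline, plus or minus 800 µM terbium chloride. After 15 minutes, use a fluorometer to measure 545 nm emission under 270 nm excitation.
5. Include spiked extracts and standards in identical buffer, staying in the linear range.

If the spikes are recovered, run your regression on the terbium result: (boiled − unboiled concentration) × extract volume / spores. Substantial terbium signal in unboiled tubes suggests leakage or early germination.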